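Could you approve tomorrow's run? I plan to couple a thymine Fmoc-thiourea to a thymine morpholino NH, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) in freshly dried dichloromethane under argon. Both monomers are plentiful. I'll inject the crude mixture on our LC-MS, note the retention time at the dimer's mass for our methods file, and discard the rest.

Moisture is the usual worry, but dry solvent and argon take care of that.

More interesting is that a helper reagent carries the same reactive group as your partner. When two such compounds draw on one intermediate, whatever one takes is lost to the other. Here TMP, a secondary amine despite its bulk, will trap some of the carbodiimide, and its adducts should be your main side products. Anyone wanting a good yield should replace it with a large excess of N-ethylmorpholine.

But you only want to know when the dimer elutes. Competition makes that peak smaller without changing the compound in it. Nor can you confuse the two products, since the adduct's neutral mass is the thiourea's plus 107.16 Da, far below the dimer's. Run it with TMP as written, extract the ion for thiourea plus amine minus 33.99 Da, and record the time.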